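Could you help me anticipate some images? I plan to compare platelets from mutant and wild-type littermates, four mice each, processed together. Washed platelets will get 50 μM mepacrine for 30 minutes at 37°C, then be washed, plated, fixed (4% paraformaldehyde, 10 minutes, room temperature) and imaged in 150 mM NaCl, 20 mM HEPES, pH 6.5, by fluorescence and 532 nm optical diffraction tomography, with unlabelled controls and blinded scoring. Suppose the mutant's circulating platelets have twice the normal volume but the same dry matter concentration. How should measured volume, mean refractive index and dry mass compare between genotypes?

Tomography gives you volume from the segmented cell boundary and dry matter concentration from the refractive index above that of the medium, using an increment of roughly 0.19 mL/g. Dry mass is concentration multiplied by volume, so a larger platelet of the same composition has more mass without a higher index.

Could fixation distort that comparison? Paraformaldehyde can modestly change cell volume, add a little bound material and let some small solutes escape, so absolute values may differ somewhat from those of live platelets. To change your conclusion, though, it would have to act very differently on the two genotypes. Both have the same dry matter concentration and are processed together, and twice the volume means only about 26% more in each dimension, so fixative will penetrate either within seconds. If both shrank by 10%, for example, their indices would rise together and the volume ratio would still be two. Water movement alone would not change dry mass at all. This brief, shared fixation should leave the comparison intact.

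Expect the mutant platelets to look larger but similarly dense in the tomograms, with about twice the measured volume, essentially the same mean refractive index and about twice the dry mass per platelet.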